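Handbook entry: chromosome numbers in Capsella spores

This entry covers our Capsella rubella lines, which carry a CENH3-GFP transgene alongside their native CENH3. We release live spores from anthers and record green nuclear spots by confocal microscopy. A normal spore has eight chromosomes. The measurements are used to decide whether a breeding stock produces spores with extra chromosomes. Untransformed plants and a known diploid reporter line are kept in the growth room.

1. Image successive buds from both reference lines at identical settings. Young spores are easiest to see into, but in Arabidopsis, meiocytes, tetrads and young microspores carry a green autofluorescent dot that imitates a centromere until the mid-uninucleate stage.
2. Locate a stage with no dot in untransformed spores and clear nuclear dots in reporter spores. This matters most. Arabidopsis results are mixed between labs, and Capsella needs its own calibration.
3. Try late uninucleate spores first, recognizing them by their enlarged size, vacuole and single nucleus. In Arabidopsis, WOX2-driven signal appears then, while the nucleus is still decondensed. Other promoters may label earlier.
4. Reject dividing cells and older pollen, because doublets, diffuse labeling and condensed nuclei spoil counts.
5. Score entire nuclei in z-stacks, aiming for three replicates of at least 100 spores. Mark oversized dots, since they probably contain merged centromeres.
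6. Compare each stock's distribution with the diploid reference. Once calibrated, counts above eight support gain. Counts of seven may reflect merging, so check meiosis II spreads and look for micronuclei in tetrads before reporting loss.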